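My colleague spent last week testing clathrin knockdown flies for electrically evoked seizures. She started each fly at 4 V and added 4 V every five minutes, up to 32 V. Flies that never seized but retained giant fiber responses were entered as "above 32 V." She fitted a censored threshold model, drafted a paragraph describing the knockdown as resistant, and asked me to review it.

The conclusion needs one more experiment. Her model assumes that a fly is unchanged by trains that fail to trigger a seizure. Such trains can apparently make later seizures harder to evoke, even five minutes afterward, and the knockdown may gain more protection than its control. A fly labeled "above 32 V" might have seized at 24 V had that come first.

I recommend randomly dividing untested flies of both genotypes between her existing ladder and one beginning comfortably above the usual seizure voltage. If responders cluster in the low teens, 24, 28 and 32 V would serve. She should keep the pulses and rests identical, then compare the genotypes' proportions seizing within each schedule using Fisher's exact test.

If resistance survives the high start, her claim gains support. If it disappears, she should drop the censored estimate and suspect stimulation history. Another high-start group, left mounted for 25 extra minutes, would check whether waiting alone explains it. The protective effect rests on sparse evidence, so her own comparison should decide.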